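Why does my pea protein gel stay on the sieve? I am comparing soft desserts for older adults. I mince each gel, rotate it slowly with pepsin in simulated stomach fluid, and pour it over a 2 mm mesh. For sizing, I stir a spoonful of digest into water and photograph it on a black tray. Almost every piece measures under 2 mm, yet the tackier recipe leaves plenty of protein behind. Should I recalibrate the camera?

Check the spoonful before the camera. Tacky fragments can travel as clumps that survive slow rotation. The mesh catches those whole, whereas stirring them into water leaves you measuring their small components.

Run separate tubes for sieving and photography at each time. Ease the photography tube into a wide dish and shoot immediately, with no added water, stain or brushing. Tilt the dish, and count pieces that move together as one object. Switch watershed splitting off, calculate d = 2√(area/π), and report the share of area in objects above 2 mm.

Only then disperse that sample and shoot again. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. A nonsticky recipe will show how much comes from chance overlap.

Also photograph the residue on your mesh before rinsing it. If it later falls apart in water into pieces below 2 mm, clumping is the likely cause. This paired imaging has not been validated, so try it on a few spare tubes first.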